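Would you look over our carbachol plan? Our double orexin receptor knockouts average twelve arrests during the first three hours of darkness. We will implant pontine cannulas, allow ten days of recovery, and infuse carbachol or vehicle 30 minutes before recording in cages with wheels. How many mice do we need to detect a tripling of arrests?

Most people would discount twelve to about four for surgery and calculate from there. That can overstate the control rate about sevenfold. Cannulation plus vehicle can take away some 95% of arrests, even with wheels, whereas intraperitoneal saline spares them. Plan on 0.6 per session, with at least half of vehicle sessions blank.

For a crossover at 80% power and two-sided 5% significance, use n = 7.85 × [1/m + 1/(Rm)] / (ln R)², where m is the summed vehicle count expected per mouse and R is three. One session per treatment requires about 15 mice, or 37 and eight if 2% and 10% of baseline remain. A halving would take 82.

Because the evidence is slim, record pilot mice before surgery, after recovery alone, and after vehicle. Update m and confirm by negative binomial simulation.

Randomize treatment order within mice, leaving four or five days between infusions. Report the preoperative rate too, because a tripling would remain well below it and could partly represent reversal of procedural suppression.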